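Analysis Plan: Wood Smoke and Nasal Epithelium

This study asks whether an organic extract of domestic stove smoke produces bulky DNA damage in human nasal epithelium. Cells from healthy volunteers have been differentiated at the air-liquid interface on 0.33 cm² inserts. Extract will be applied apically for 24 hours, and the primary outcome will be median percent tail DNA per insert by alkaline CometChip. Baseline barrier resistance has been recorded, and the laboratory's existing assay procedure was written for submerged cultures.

We will titrate the repair inhibitors downward around 0.25 mM hydroxyurea and 2.5 µM cytarabine before testing any extract. These drugs make excision repair visible as strand breaks. At the conventional 1 mM and 10 µM, however, they increase control damage in differentiated bronchial tissue and narrow the measurable range. Support for the reduction comes from one laboratory and does not cover nasal tissue, so each donor will have a pilot.

Basal medium will contain zero, one eighth, one quarter, one half or all of the conventional amounts throughout exposure. At each level, washed inserts will receive vehicle or 25 µL of 30 µM benzo[a]pyrene, giving about 0.57 µg/cm². We will accept a level that separates benzo[a]pyrene from vehicle, with control tail DNA near 20% and no higher than 30%. Lactate dehydrogenase release and resistance must show no toxicity from the inhibitors alone.

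Extract doses will then be analyzed with and without inhibitors against matching vehicle controls. An inhibitor-dependent increase will support excision repair without identifying the adduct.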